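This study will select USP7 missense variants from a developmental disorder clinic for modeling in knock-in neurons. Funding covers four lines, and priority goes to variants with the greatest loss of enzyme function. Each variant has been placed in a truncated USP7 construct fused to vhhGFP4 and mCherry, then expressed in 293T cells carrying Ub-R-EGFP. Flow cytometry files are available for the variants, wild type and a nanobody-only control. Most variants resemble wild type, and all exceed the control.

The constructs use unmodified vhhGFP4, whose high affinity allows even catalytically dead USP7 to rescue the reporter almost like wild type. A severely impaired variant could thus exceed the nanobody-only control and be passed over. Subtracting a dead-enzyme baseline would leave too little range for ranking, so selection will rely on new measurements with weaker recruitment.

**Tether selection.** We will introduce R35Q at the nanobody arginine immediately before the conserved framework 2 tryptophan. A loss of around half the wild-type rescue is expected and acceptable, because background should fall much further. E103Q will be the fallback and will be used singly, as the combination recruits too poorly. Each candidate will carry wild-type USP7, dead USP7 or no enzyme, with untethered USP7 run in parallel.

**Scoring.** Transfected cells will be binned on a logarithmic mCherry scale. A four-parameter logistic fit of mean EGFP on mean mCherry will yield M, the expression needed to reach an EGFP threshold defined from untransfected cells. Activity will equal M(wild type)/M(variant). Constructs that never reach the threshold will receive an upper bound on activity.

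**Acceptance.** We will adopt the tether that best distinguishes wild-type from dead enzyme, provided that its signal is strong and falls with FT671. Binding will be reduced further if the dead fusion remains bright. A tether offering no gain over untethered USP7 will be rejected.

**Decision.** All variants will be remeasured with that tether in independent transfections. The four with the lowest reproducible activity will proceed to editing.

**Interpretation.** Experience with this assay is confined to truncated enzymes in 293T cells, and any full-length follow-up will repeat the active and dead controls. Because recruitment bypasses natural substrate recognition, a normal score will not be taken to mean that a variant is benign.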